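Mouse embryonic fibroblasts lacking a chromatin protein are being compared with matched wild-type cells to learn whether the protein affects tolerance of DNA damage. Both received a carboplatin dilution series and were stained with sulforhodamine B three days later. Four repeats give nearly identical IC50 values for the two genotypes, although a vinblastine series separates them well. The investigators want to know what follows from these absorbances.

Add a 120-hour exposure alongside the three-day one, keeping untreated wells growing, and calculate IC50(knockout)/IC50(wild type) for each.

The reason follows from the signal. Absorbance measures attached protein, so A = S + D, where S comes from survivors and D from doomed cells. Equal A implies equal S only if D also matches. Carboplatin kills slowly, so D may fill the gap between genotypes until those cells detach. Averaging repeats preserves D, and vinblastine says nothing about how quickly carboplatin's D disappears. This mechanism is unproven, but early overlap can conceal large resistance.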